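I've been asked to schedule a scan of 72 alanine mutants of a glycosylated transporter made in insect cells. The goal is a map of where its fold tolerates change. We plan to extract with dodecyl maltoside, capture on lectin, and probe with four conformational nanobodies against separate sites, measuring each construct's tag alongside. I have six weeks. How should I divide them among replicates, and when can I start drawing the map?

Uneven expression is the obvious worry, but the tag will let me set aside anything below about 40% of wild type. What bothers me more is that every replicate would examine the protein after the same handling. Repeats measure scatter, and any effect of the preparation on the verdict simply comes back each time.

My preparation is extraction followed by capture. With a membrane glycoprotein, that format can make a region look far more forgiving than cell staining does. Nobody knows why, and I can only suspect it for this transporter. Still, I could spend six weeks putting tight error bars on a map with too many tolerant positions.

Binding in extracts won't establish tolerance until I confirm it on protein still in membranes. So week one goes to titrating both formats into the linear range, aiming for flow signals above five times background. Weeks two to four go to three independent expressions, each split between ELISA and flow cytometry of fixed, permeabilized cells. The ELISA passes must be included, since any missed defects are among them. I'll use one flag throughout: all four nanobodies below 50% of wild type after mock subtraction. Week five is for checking reproducible disagreements against surface delivery. In week six I'll draw the map, region by region, marking positions as retained in both, impaired in both, or format-dependent.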